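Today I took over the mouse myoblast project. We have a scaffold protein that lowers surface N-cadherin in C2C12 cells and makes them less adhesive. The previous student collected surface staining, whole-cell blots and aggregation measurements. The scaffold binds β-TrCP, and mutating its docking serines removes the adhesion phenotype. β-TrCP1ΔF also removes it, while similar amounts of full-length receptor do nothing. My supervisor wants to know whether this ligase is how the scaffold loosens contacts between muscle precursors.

Most people would repeat the ΔF transfection at several doses and call the matter settled. But more fragment would just cover more of the site that the mutation destroys. Any other protein using that site could be excluded both ways. Matching expression of the full-length receptor does not tell me that it spends as long on the motif. So far I have motif dependence.

The decisive material will be myoblasts lacking both Btrc and Fbxw11, together with a derivative that re-expresses the receptor. I will start those now.

Meanwhile, I will knock down each gene and the pair with independent siRNAs, checking protein loss wherever antibodies allow. TNF-induced IκBα degradation can be my control unless I find a ligase-dependent process using the scaffold's own motif. It should fail in the depleted cells.

Every treatment needs wells with and without scaffold, since N-cadherin may shift from depletion alone. I will divide the first reading by the second. One means the effect is gone, a match to the control-siRNA quotient means it is intact, and an intermediate value means it is weakened. Aggregation, surface staining and total protein each get their own quotient. If the effect disappears, I will try rescuing it with siRNA-resistant receptor. If it remains, I will record how much persists without calling it independent, whatever IκBα does.

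Then I will put wild-type and mutant scaffold into the parental, knockout and re-expressing lines. A wild-type advantage that vanishes on knockout and returns with the receptor shows that the motif's effect needs the ligase here. An advantage that survives knockout points to another job for the motif.

My caution comes from HIV-1 Vpu, whose motif-dependent action on tetherin can outlast siRNA yet nearly disappear with knockout. Even that is disputed among labs, so I cannot assume myoblasts behave alike without checking.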